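Can tidying a sample make a measurement worse?

Soil scientists separate minerals from lighter debris in a dense salt solution, then often rinse the minerals before measuring their carbon. Rinsing removes carbon too, probably by dispersing particles and dissolving organic matter, and some soils lose more than others. An unevenly costly cleanup can thus create differences or conceal them.

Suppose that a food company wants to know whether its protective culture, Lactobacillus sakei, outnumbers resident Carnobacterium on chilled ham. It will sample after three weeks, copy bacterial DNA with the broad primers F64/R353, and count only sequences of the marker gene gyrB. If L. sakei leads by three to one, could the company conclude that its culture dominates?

It could not. The sequence filter is this experiment's rinse, and the species are its different soils. The primers also copy parE, an ancient relative of gyrB, and those reads wash away with the rubbish. They make up about 30% of the signal from L. sakei but 70–95% of that from Carnobacterium. Restore them, and a lead of 300 reads to 100 becomes about 430 to anywhere between 330 and 2,000. The apparent winner could be well behind.

Happily, discarded sequences are easier to retrieve than carbon poured down a drain. The company should classify its raw reads against references for both genes, add gyrB and parE for each species, and divide by the total for both genes in the sample. Counting two genes sounds like double counting, but in practice it doesn't inflate these species, so nothing should be halved. Because the totals remain approximate, a narrow lead needs confirming with species-specific quantitative PCR.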